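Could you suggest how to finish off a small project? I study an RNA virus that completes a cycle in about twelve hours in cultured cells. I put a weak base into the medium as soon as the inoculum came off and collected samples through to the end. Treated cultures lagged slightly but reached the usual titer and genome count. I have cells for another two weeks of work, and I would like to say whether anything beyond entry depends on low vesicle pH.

Spend those cells on changing when the base goes in. Cultures exposed from the outset can finish normally even though the same concentration, introduced while virus is accumulating fastest, cuts yield severely. You have therefore not yet cleared the middle of the cycle.

Find the exponential rise on your untreated curve. Give separate synchronized cultures their first dose after adsorption, shortly before that rise, halfway up, at the top and on the plateau. Keep additions around the rise about an hour apart, because in a twelve-hour cycle sensitivity could disappear within two hours. Change the control medium at matching times, collect everything at twelve hours, and plot log10(treated/control) for titer and RNA against start time. A value of −1 means a tenfold reduction.

If a dip appears, repeat that addition with bafilomycin and measure vesicle pH before attributing it to acidity. If the plot stays flat with vesicles demonstrably neutralized, you can call acidification dispensable after entry.

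Your lag may reflect slower entry. Check by binding virus in the cold, warming briefly with the base and washing it out.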